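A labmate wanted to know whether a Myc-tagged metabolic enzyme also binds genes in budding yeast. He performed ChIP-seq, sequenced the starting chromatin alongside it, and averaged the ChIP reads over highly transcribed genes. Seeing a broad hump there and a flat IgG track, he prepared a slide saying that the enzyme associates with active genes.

The slide is premature, because starting chromatin (input) can form a two- to threefold hump even when IgG looks flat. He should plot input at these genes and matched control regions, then test whether (ChIP/input at genes)/(ChIP/input at controls) exceeds one. A value near one means no detectable enrichment. A higher value still leaves binding unproven, since highly transcribed yeast genes can precipitate nonspecifically. He must rule out an input dip, then show that enrichment disappears with the same Myc antibody in an untagged strain, or confirm binding independently.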